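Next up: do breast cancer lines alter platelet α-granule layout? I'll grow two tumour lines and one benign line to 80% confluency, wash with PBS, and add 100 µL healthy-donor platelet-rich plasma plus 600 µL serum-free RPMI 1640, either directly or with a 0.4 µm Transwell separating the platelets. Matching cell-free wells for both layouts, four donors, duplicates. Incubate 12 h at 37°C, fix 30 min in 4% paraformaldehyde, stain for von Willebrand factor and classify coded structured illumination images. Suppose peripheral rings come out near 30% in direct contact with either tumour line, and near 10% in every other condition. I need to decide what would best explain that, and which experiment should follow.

My first thought is that twelve hours at 37°C could rearrange granules by itself, and that platelets meet different surfaces in the two layouts. But both cell-free layouts and the benign contact wells sit at 10%, so neither explains the extra twenty points.

I also wonder about clotting, since tumour tissue factor could generate thrombin from the plasma. Assuming citrated plasma, sevenfold dilution leaves roughly 2–3 mM citrate against about 0.7 mM total calcium, which should strongly restrain it. Clotting factors and thrombin can also cross the membrane, so widespread thrombin generation should affect the Transwell platelets too. Only a local contribution remains plausible.

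Finally, the insert holds back larger vesicles and gives short-lived signals such as ADP time to decay. I therefore can't strictly equate separation with loss of adhesion, although twelve hours is enough for a stable soluble factor to have shown some effect.

My best explanation is a tumour-associated interaction requiring contact or close proximity, most likely through surface receptors. I would next repeat direct coculture with separate blockade of P-selectin, αIIbβ3 and GPIbα, using non-activating Fab fragments or inhibitors with matched controls. Hirudin and apyrase arms would test local thrombin and ADP. A fall towards 10% with adhesion blockade, while those arms stay near 30%, would identify the interaction to pursue.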